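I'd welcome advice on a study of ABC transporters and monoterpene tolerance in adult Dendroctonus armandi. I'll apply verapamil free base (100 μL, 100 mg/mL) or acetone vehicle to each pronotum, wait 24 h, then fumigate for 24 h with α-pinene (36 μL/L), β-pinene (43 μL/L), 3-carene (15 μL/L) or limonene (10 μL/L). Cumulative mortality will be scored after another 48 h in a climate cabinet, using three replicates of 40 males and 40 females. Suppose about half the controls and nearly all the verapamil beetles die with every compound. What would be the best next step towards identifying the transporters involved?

Let's start with what a topical synergist assay relies on. We need a droplet small enough to sit on the cuticle and dry, carrying a dose that is harmless alone. For small insects that usually means a microlitre or less. Our beetle is only about half a centimetre long and weighs very roughly 10 mg. We are giving it 100 μL, around ten times its own volume, containing 10 mg of verapamil, about its own weight.

So we are bathing it. Much will run off, leaving an unknown dose, and as the acetone evaporates it will leave a concentrated residue over the cuticle and possibly the spiracles. Could the absorbed dose still be harmless? If just 1% entered, we would have roughly 10 g/kg of a calcium channel blocker that can impair heart and muscle function. Direct toxicity is therefore likely. The acetone bath may also strip cuticular lipids and contribute to control deaths, but that comparison tells us nothing about verapamil's own toxicity.

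Now look at our groups. Every beetle is fumigated, so we cannot distinguish lost monoterpene tolerance from death caused by the pretreatment. Near-total mortality with all four compounds is just what verapamil poisoning would produce. Even at a tolerated dose, we would need some caution, because verapamil can also inhibit cytochrome P450s, which metabolise monoterpenes.

Our best next step is therefore to test verapamil without fumigant, since this result would not yet implicate transporters. We should compare untreated, acetone-only and verapamil-only beetles over the full 96 h, including the original treatment and a dilution series delivered in roughly 0.2 to 0.5 μL. Then we repeat fumigation at the highest dose that leaves survival and movement normal, keeping the unfumigated groups alongside. If mortality still exceeds that expected from the separate treatments, we can select ABC candidates by expression profiling and test them by RNAi.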